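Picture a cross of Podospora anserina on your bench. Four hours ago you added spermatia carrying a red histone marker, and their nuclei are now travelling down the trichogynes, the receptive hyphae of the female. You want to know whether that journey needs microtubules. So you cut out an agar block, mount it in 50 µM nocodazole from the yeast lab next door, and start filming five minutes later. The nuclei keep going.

Write "microtubule-independent" now, and you may be describing cells that still have microtubules. Podospora bundles can survive even 175 µM, and clearing them immediately takes about 350 µM. So make a 33 mM stock in DMSO, which reaches that dose with only 1.1% solvent, and match the solvent in controls. Mount a fluorescent tubulin strain in roughly twofold steps from 30 to 350 µM. Use the lowest dose that clears trichogyne bundles within your five minutes. Labs report mixed results, so see the bundles disappear yourself before scoring nuclei.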